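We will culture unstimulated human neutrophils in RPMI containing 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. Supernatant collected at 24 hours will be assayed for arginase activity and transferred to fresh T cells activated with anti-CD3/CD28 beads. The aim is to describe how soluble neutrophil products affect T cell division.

Arginase activity will not be scored as suppression. In this system, 24-hour supernatant boosts proliferation despite substantial enzyme activity, and arginine depletion makes it suppressive by 48 to 72 hours. We will therefore measure proliferation directly, using supernatants collected at 30 minutes and 24, 48 and 72 hours from 2.5 million neutrophils/ml. Each will have a partner containing the arginase inhibitor nor-NOHA at 1 mM from the start of conditioning, to expose masked stimulation. Controls will be unconditioned medium with and without the drug. Our primary result will be 24-hour proliferation relative to unconditioned medium, reported with its conditioning time.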